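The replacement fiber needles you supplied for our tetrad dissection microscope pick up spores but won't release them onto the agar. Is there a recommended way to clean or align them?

This usually means the tip isn't meeting the agar flat, or has residue on it. Please try these in order:

- Lower the needle's holder clear of the plate, check its seating, then gently touch bare agar. You should see a complete dark ring. For a crescent, rotate or tilt the needle until contact is even.
- Dip only the tip in distilled water, then 70% ethanol, then water again. Avoid flaming or acetone, which can damage the fiber or glue.
- Try a fresher, level plate, since release needs a little surface moisture. Tap the stage lightly with the tip touching the agar.

If the tip looks chipped or slanted, try another needle, and send us a photo so we can look into replacing it.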